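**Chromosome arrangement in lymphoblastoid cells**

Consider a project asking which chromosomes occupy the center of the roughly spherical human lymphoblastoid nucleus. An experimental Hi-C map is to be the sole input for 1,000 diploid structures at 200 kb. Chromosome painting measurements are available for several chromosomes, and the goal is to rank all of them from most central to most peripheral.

Removing contacts below about 1% looks like routine cleaning, but it can remove restraints that such a ranking needs. In comparable populations built from simulated fibroblast contacts in a flat nucleus, rare contacts between chromosomes collectively constrain position. Reference radial positions are recovered when the lowest retained interchromosomal probability is 0.002, and are distorted when it is 0.008.

Whether this carries over to round nuclei and noisy experimental data is not established, so try the lower value alongside the higher one.

First, separate the threshold between chromosomes from the threshold within them. Next, admit interchromosomal contacts in successive batches, highest probabilities first, optimizing each batch to convergence until you reach 0.002, or two expected structures per thousand. Realistic folding within chromosomes at an earlier batch does not demonstrate correct placement. Then build an otherwise identical population ending at 0.008. Finally, compare the radial positions in each with the painting measurements, which must stay out of the fitting.

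Report the chromosome ranking from whichever build matches the painting more closely.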